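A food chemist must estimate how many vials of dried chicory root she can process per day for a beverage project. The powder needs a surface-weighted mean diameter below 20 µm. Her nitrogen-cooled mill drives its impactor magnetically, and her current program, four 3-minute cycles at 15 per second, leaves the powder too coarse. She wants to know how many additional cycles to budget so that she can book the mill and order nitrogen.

**Can she calculate the booking by scaling up the impact count?**
No. At excessive rates, size can stall at around twice what a moderate rate achieves, despite added cycles.

**What should she measure first?**
She should size matched loads ground at 8, 10, 12 and 15 per second with her present timing. The optimum is uncertain for her root, so she should replicate the finest run.

**How does she then estimate daily output?**
At that rate, she finds the shortest program meeting specification, adds cooling and handling time, and divides her available hours by that total.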